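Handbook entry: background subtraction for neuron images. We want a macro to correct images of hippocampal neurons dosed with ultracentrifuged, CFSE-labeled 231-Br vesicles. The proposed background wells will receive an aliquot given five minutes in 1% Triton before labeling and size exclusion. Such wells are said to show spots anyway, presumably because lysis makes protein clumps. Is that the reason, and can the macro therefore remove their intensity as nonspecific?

Subtracting the Triton wells is customary, but could erase the signal: this treatment leaves puncta and no clear fluorescence loss. Clumps are only one candidate. Vesicles might survive, and assay scatter could conceal a partial decrease.

1. Compare mock and Triton eluates by counting, fluorescence and electron microscopy, since a blank must lack labeled particles.
2. Image equal volumes in replicate against dye alone, to expose residual signal.
3. Try longer, stronger lysis if needed, retesting because success isn't assured.
4. Until Triton wells match dye alone, disable their subtraction and label the output "cell-associated CFSE-labeled material."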